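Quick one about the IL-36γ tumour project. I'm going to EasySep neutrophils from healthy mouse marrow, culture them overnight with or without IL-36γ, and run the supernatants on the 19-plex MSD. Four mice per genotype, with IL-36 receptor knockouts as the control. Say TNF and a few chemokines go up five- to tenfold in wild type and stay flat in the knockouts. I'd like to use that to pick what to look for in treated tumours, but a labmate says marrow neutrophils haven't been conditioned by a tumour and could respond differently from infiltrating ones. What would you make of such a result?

I think the weight of your labmate's point depends on what you ask of the data. Tumour conditioning can change receptor levels and cytokine output, so the fold changes and ranking may not carry over. To make your shortlist useless, though, it would have to redirect the response almost entirely. That seems unlikely, since TNF and chemokines are core outputs of the NF-κB and MAP kinase signalling that IL-36 triggers in many cell types.

I also wonder about the few monocytes or dendritic cells left after EasySep, which could contribute appreciably to the supernatant. The knockout wouldn't distinguish them from neutrophils, although it does argue strongly against endotoxin as the cause. That matters for naming the producing cell, but much less for choosing analytes, since tumours contain those cells too.

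I would read the result as a clear IL-36 receptor-dependent response in neutrophil-enriched marrow cells, and a sensible basis for choosing what to measure in treated tumours. I'd go ahead with TNF and those chemokines, keeping the full panel if it costs little extra. If they rise and you want to credit infiltrating neutrophils, I'd then check by intracellular staining or by sorting those cells from the tumours.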